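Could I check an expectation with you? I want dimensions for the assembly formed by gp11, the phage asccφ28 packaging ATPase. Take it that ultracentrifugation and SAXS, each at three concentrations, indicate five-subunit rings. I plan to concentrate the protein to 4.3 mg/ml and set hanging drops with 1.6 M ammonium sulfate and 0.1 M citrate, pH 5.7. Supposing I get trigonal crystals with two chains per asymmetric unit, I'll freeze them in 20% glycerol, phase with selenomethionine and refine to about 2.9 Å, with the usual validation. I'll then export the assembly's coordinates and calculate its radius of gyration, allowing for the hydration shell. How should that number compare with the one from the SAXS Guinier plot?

The comparison assumes that the crystal contains the same particle as the solution. At roughly 45 kDa per chain, 4.3 mg/ml is about 0.1 mM, whereas protein in a crystal is roughly 10 to 15 mM. That hundredfold increase, together with high sulfate and low pH, could favour different subunit contacts. Oligomers usually survive crystallisation, so this alone would be a weak objection, but the proposed symmetry provides a direct test.

A trigonal lattice offers only twofold and threefold rotations and screw axes. A five-membered ring of similarly oriented subunits has neither twofold nor threefold symmetry, so it must occupy a general position, with all five chains in the asymmetric unit. Even two stacked pentamers on a crystallographic twofold would require five. Two chains per asymmetric unit can generate dimers, tetramers, hexamers or continuous helices, but cannot generate an ordered pentameric ring.

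The resulting difference is substantial. As a rough illustration, subunits with a radius of gyration of 24 Å, centred 35 Å from the ring axis, give a pentamer value of √(24² + 35²), or about 42 Å. A hexamer with the same neighbour spacing gives about 48 Å, and a pair of neighbours gives about 32 Å. Hydration contributes only around 1 to 2 Å and cannot reconcile these.

The two numbers therefore should not be expected to agree, because the exported assembly will not be the solution pentamer. The deposited-style two-chain model would be roughly a quarter smaller, while a symmetry-generated hexameric ring, if present, would be roughly 10 to 15% larger. Any agreement would be coincidental. The space group and chain count should be rechecked, and if they hold, the ring's dimensions should come from SAXS. The refined subunit can then be fitted to the full scattering curve with fivefold symmetry, with cryo-EM or another crystal form providing the actual ring structure.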